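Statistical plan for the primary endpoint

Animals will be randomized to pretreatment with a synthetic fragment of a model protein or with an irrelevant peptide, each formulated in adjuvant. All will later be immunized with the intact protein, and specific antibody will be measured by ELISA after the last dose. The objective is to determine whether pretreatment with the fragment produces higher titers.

Randomization will include a third arm pretreated with adjuvant only and immunized identically. Irrelevant peptides can depress later titers around threefold, despite lacking homology or early immunogenicity, so two arms cannot separate benefit from suppression. This effect is thinly documented and will be measured here directly.

Log10 titers will undergo ANOVA with Tukey confidence intervals. Success requires the fragment arm to exceed both other arms. If it resembles the adjuvant arm while the irrelevant arm is lower, the conclusion will be suppression by the control. Intervals too wide to distinguish these outcomes will be reported as unresolved.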